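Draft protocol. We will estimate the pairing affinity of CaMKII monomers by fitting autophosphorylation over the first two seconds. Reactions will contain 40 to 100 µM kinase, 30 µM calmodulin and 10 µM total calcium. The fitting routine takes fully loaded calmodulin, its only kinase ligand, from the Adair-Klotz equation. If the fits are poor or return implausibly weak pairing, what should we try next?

Comments. A downstream constant is being fitted while an upstream step is presumed equilibrated. If that step lacks the time or material to deliver what is assumed, the fitted constant absorbs the discrepancy.

Here too much calculated active calmodulin would be disguised as feeble pairing. With scarce calcium and such early readouts, equilibrium loading can put autophosphorylation 100-fold or more above lobe-resolved kinetics, probably because few calmodulins have both lobes filled at once. The opposing error from excluding partial forms is only severalfold. These are simulation estimates, but they justify changing the model before the optimiser.

1. Follow nine calmodulin loading states kinetically, both free and kinase-bound.
2. Conserve calcium, checking that fully loaded species total at most 2.5 µM.
3. Refit pairing affinity while sampling the other uncertain constants, especially kinase affinity for calcium-free calmodulin.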